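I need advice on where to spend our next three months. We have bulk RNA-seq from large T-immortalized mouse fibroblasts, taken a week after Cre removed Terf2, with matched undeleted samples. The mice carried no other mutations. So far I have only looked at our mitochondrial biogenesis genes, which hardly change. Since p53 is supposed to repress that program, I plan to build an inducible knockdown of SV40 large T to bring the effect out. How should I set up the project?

Before cloning anything, find out whether p53 targets are already induced. I expect they are. Your project assumes that large T keeps the pathway silent, but these cells should retain Trp53, and a week of unprotected telomeres can turn its targets on despite the inhibitor.

Rank all your genes by the deleted-versus-control statistic, and test the Hallmark p53 and a senescence gene set. Look for Cdkn1a rising together with Mdm2 and Gdf15, as Cdkn1a alone is ambiguous, and confirm by qPCR.

If they are up, your finding is that mitochondrial genes hold steady despite p53 target induction, and the knockdown loses its main rationale. Spend the time repeating the deletion in primary fibroblasts. That also addresses whether large T partly dampens the response, which the sparse evidence leaves open.

If they are flat, check that TRF2 and RAP1 proteins fell, use a colony assay to look for cells that escaped deletion, and sequence Trp53. The knockdown becomes a reasonable investment once those explanations are excluded.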